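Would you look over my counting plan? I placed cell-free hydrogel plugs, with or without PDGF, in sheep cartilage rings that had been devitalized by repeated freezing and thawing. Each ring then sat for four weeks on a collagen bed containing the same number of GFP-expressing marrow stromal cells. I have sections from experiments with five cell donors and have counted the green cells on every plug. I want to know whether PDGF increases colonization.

Go ahead and compare the counts directly. Such counts can mislead when living cartilage is cultured for weeks, because its eroding surface appears to release resident chondrocytes onto the implant. A treatment that preserves the surface can then look like a poor attractant. Reports of this are mixed, so check it by scoring erosion beside cell counts if you later use living explants.

Your rings were devitalized, however, and you count only labeled cells supplied from outside. Surface breakdown has no living chondrocytes to release into that count, so you need no erosion adjustment.

Have the slides counted blind, using the same section spacing and counting rule throughout. Keep cells on the plug's surface separate from those inside it. Average the sections to obtain one value per plug, then average the plugs for each donor and treatment. Subtract control from PDGF within each donor, and report the mean of the five differences with its confidence interval.

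A clear increase means that PDGF improves colonization, which may reflect both migration and proliferation.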